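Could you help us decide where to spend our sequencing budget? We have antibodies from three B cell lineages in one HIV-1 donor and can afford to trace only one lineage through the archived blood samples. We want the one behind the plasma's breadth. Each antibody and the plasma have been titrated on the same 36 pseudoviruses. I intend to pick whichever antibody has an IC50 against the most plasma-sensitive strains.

Inspect plateaus first, because your rule could discard the right lineage if its antibody levels off below 50%. If several curves do, rescore all three candidates across the panel at absolute IC20, the concentration giving 20% inhibition, using fits with free plateaus.

Check that an irrelevant antibody never reaches 20% and weak neutralizers remain narrow, raising the cutoff above any noise. Favor the lineage whose sensitive viruses overlap the plasma's and whose IC20 shows a strong negative rank correlation with ID50. This approach has limited validation, so confirm with epitope mutants before sequencing.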